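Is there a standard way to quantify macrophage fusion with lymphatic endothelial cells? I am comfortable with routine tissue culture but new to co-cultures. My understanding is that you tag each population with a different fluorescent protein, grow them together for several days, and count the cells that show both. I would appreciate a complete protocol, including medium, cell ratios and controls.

The essential step is to take serum away after attachment. Ordinary culture habits work against you here, because cells kept in 10% FBS produce almost no hybrids. After five serum-free days, expect very roughly three in ten endothelial-labeled cells to be double-positive with RAW264.7, or one in ten with differentiated marrow cells.

1. Prepare the assay medium, which is low-glucose DMEM with 1% (10 mg/mL) fatty-acid-free, low-endotoxin BSA. It contains no serum or endothelial growth factors.
2. Ready the macrophages. RAW264.7 cells can be used unstimulated. Marrow needs CSF-1 for three days, followed by CSF-1 with IL-4 or IL-10 for three more, all at 10 ng/mL.
3. Plate the cells in contact. In a 12-well plate, start with 20,000 RAW264.7 and 50,000 endothelial cells per well in 1 mL of DMEM with 5% FBS. For marrow cells, use 1:1 in 10% FBS. Imaging slides need a 0.2% gelatin coat.
4. Allow one night for attachment, wash three times in DPBS without calcium or magnesium, and start day zero in assay medium.
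5. Take sister wells daily until day five. Nobody has settled on a refeeding schedule, but if the cultures acidify, give every serum-free well a partial change of assay medium.
6. Within the live singlet gate, compute 100 × double-positive cells / all cells with the endothelial label.

For controls, run a co-culture left in 10% FBS, starved monocultures to follow survival, and monocultures combined just before analysis to reveal background. With RAW264.7, 10 µM TAK-242, a TLR4 inhibitor, should cut the signal to about a quarter. Blocking antibody against IL-4 or IL-10 at 5 µg/mL should reduce it as well.

Engulfment of dying endothelial cells can exaggerate fusion, so verify that both tags fill the cytoplasm around multiple intact nuclei. The assay reflects capacity under stress and cannot give a tissue rate. Support is also limited to mouse myeloid cells with one rat endothelial line, so try human cells, reduced serum or complete endothelial media alongside the BSA medium before relying on them.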